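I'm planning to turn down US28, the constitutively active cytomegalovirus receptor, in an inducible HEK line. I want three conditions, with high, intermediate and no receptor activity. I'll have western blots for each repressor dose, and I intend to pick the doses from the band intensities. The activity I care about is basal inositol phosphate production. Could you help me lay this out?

Pick the doses from measured signaling, because US28 activity falls far less than its protein does. Expect about half the raw signal after removing over 90% of the protein, and a fifth to a quarter after removing over 99%. Those guides rest on one clone, so calibrate yours.

Run fully expressing cells, your dose series and receptor-null cells together under matched treatment. Label them with tritiated myo-inositol, let inositol phosphates accumulate for three hours in 20 mM lithium chloride, and divide their counts by total incorporated label. Blot parallel samples at several exposures.

Confirm that full expression signals above the null, then subtract the null value from every reading. Fully repressed cells cannot supply this background, since they may still be signaling. Plot the corrected signal against protein and read your intermediate condition from that curve. Scaling to the band could underestimate its activity about fivefold or more.

Treat any dose that signals well above the null as active, however blank its lane. For your no-activity condition, use a knockout.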